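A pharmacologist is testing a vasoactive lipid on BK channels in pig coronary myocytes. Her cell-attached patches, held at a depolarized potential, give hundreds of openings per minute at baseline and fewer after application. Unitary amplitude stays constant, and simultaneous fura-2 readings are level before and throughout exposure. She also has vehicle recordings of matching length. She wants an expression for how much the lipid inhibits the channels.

BK activity reflects voltage, cytosolic calcium and any additional modulation. A before-and-after comparison misleads when an agonist raises calcium enough to offset its own inhibition, especially if resting openings are scarce. That situation calls for holding calcium high with ionomycin beforehand. Here calcium stays level and openings are plentiful, so the ordinary comparison is appropriate.

A patch that spends time t_j with j channels open accumulates Σ(j × t_j) of channel-open time. Dividing by the recording length T gives NPo, the average number open. If the lipid removes a fraction f of that activity while other influences stay fixed, NPo(lipid) = (1 − f) × NPo(baseline). Rearranging gives f = 1 − NPo(lipid)/NPo(baseline). The constant unitary amplitude supports the assumption that voltage has not shifted.

She should choose stable stretches from both periods, calculate f for each cell, and do the same for the vehicle recordings to account for rundown. She can then report the difference between groups with a confidence interval, using the data she already has.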